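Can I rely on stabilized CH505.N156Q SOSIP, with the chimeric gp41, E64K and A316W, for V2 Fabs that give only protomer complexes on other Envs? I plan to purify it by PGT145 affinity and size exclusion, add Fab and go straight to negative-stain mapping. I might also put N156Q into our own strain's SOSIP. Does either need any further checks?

Yes, that CH505 trimer purifies that way and supports low-resolution maps with some otherwise protomer-only V2 Fabs. Yours is a good candidate if N156 glycan loss improves neutralization. Confirm intact trimers by EM before adding Fab, then look for decorated trimers in class averages.

Nobody has established that N156Q alone rescues another strain. BG505 N156D barely binds PGT145 and produces more non-native particles, so keep N160, test your mutant's PGT145 binding before purification, and apply the same EM checks. Start with CH505.N156Q.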